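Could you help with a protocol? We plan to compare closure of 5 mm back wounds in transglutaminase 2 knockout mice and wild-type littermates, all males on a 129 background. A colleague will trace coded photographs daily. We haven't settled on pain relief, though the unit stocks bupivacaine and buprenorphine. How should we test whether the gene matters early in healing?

Biased tracing is the usual worry, but your coded photographs take care of that. Think instead about whatever your reference animals will be given. When a baseline is already pushed in the direction of the effect being sought, that effect looks smaller. In RNA splicing assays, a supposedly neutral control sequence can itself suppress a splice site, so real suppressors seem inactive beside it.

Your baseline is the wild type, and anything that slows its healing could make it resemble the knockout. Bupivacaine at the wound site can do this for days, erasing a real genotype difference even though both groups receive it and finally close on schedule. Results vary between labs, so check in your own colony.

Randomise each genotype concurrently to bupivacaine or saline. Agree on alternative pain relief for all four arms with your vet, remembering that it too may affect healing. Divide wound areas by their day 0 values, and compare areas under the curves for days 0–5. Slower wild types and a narrower gap with the drug would indicate masking. Don't call the gene dispensable from overlapping bupivacaine curves without the saline comparison.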